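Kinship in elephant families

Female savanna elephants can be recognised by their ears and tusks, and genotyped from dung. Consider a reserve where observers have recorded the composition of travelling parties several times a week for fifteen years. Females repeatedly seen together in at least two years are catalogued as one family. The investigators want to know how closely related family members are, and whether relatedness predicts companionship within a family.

A cumulative catalogue can combine families that gradually merged, or conceal matrilines that often travel apart. Both produce numerous links, so looking for one bridging female is insufficient. Steps 2 to 4 matter most, because they determine the groups used in every later test.

1. Form provisional families from sightings alone.

2. Within each, calculate half-weight indices for every well-observed year. The index is 2x/(a+b), where x is the number of days two animals shared a party, and a and b are their respective days identified.

3. Split each annual network by eigenvector-based modularity. Values exceeding roughly 0.3 point to real divisions. Animals with absolute eigenvector values below 0.1 are uncertainly placed.

4. List the subsets' days together and apart by year. If they move steadily from separation to near-permanent company, retain the original families and record when they joined. If contact rises and falls, retain one family and label its modules. Lacking a validated cutoff, run the remaining tests both pooled and split.

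5. Compare relatedness with shared family membership by matrix permutation.

6. In families with every adult female genotyped, divide each pair's periods in the same party by the periods in which both were identified. Zero denominators are missing values. Exclude pairs of mothers and dependent calves, but keep the calves' other pairs. Test against relatedness by permutation, using two-hour and daily periods. Expect little power with only a handful of members.

7. Match modules against genetic mother-offspring clusters to see whether separate matrilines explain a correlation. Repeat any between-family test without merging pairs, since one pair can drive the result.

The procedure derives from limited sperm whale evidence, and how often these problems arise is unknown. Check that the sampling periods suit elephants, and inspect annual sighting counts, because sparse records can hide divisions.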